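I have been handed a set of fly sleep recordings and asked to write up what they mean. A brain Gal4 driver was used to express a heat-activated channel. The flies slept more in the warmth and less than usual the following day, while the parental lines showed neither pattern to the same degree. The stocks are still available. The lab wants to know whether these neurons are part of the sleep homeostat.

My instinct is to say that the extra sleep paid down a need. But that joins two observations with a cause I have not tested. The driver may also label the ventral nerve cord, and the next day's decrease could depend on those cells even if the brain induces the sleep. More parental controls, video or arousal tests would not tell me where either effect starts.

So my first job is to take the cord out of the pattern. I will cross the driver to UAS-dTrpA1 and to UAS-dTrpA1 with tsh-Gal80, and make driver-only and effector-only controls with and without Gal80. Cha-Gal80 would be too broad, since it could erase both phases without separating them.

I need to see that the repression works. I will image GFP in brain and cord under identical settings, looking for an empty cord and an intact target. If my target expresses tsh, I need another approach.

Then all genotypes go in together for baseline at 22°C, 24 hours at 29°C and at least one whole recovery day. I will keep the original sex and lighting, since either can alter the phenotypes.

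I want two answers, one for activation and one for recovery. Each is the experimental change from baseline minus the control change from baseline. I will test whether Gal80 shifts each answer, because a lost asterisk is not a demonstrated change.

If induction holds and the decrease goes, I will report that the decrease requires tsh-expressing cells and drop the word rebound. I must check that induction is comparable, since less sleep could mean less true rebound. If both hold, homeostasis stays a candidate. If both go, I cannot credit the target alone.

Naming the brain region will take drivers sharing the off-target cells but lacking mine, and I still need video and arousal tests to call this sleep. The precedent is only one driver in constant darkness, and real rebounds exist, so I will let the crosses decide.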